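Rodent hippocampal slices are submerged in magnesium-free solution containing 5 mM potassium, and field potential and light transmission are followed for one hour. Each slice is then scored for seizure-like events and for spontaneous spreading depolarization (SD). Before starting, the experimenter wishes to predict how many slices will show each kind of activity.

Every slice either shows an event or does not, so n slices yield an expected np positives. A single p for this solution fails, because p depends on species and chamber. For SD, expect about 0.8n from mice with two-sided flow, 0.2n from mice with top-only flow, and almost none from submerged rats, even young ones with two-sided flow. Those rats instead yield about 0.75n slices with seizure-like events. It follows that spontaneous SD calls for mice perfused on both sides, while submerged rats suit seizure questions. Verify these provisional rates on your own rig.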